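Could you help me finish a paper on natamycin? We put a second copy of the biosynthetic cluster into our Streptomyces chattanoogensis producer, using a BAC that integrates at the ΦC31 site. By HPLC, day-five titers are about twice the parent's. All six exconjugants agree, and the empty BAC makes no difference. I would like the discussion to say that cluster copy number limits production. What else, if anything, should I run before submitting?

Build one more strain, because your added cluster also has new chromosomal surroundings. Neither the doubling, the agreement among clones, nor the empty BAC excludes that explanation.

Delete the native cluster, confirm that natamycin disappears, and integrate one verified copy of your BAC at the ΦC31 site. Ferment several such clones beside your existing strains.

If they match the empty-BAC strain, your dosage claim is supported. If they match the two-copy strain, moving the cluster suffices. Intermediate titers suggest both contribute. Evidence for relocation gains is thin and mixed, so let your own strain decide.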